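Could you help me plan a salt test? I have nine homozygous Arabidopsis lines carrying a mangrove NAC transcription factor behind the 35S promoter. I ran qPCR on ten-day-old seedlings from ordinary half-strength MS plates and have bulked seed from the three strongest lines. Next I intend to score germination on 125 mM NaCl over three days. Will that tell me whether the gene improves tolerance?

Reopen your shortlist first. Salt can deplete even a 35S-driven transcript, making a protective gene look useless. Nobody knows how often, so check yours.

Sow all nine lines and wild type with and without 125 mM NaCl, using three independent pools each, and harvest at 48–72 hours. Calculate ΔCt as transgene Ct minus the mean Ct of salt-stable references. Choose the lines with the lowest ΔCt on salt. Beside germination, report retention, 2^−(salt ΔCt − control ΔCt). If expression falls across lines, finding no benefit leaves your question unanswered.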